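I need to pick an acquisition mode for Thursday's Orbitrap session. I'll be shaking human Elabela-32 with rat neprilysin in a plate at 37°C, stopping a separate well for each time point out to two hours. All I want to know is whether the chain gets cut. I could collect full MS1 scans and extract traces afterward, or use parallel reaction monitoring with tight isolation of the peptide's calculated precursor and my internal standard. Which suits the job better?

I must count oxidized full-length peptide together with the unmodified form in every well, and that favors full scans. With this enzyme, Elabela-32 can be close to half oxidized by two hours with no detectable cutting. At charge 7, one oxygen moves the ion about 2.3 m/z higher, outside a tight isolation window. Better selectivity wouldn't stop me from mistaking that for digestion, and neither would full scans if I extracted only the original mass.

I'll therefore extract each full-length form, add the areas, divide by that well's internal standard, and scale to the zero-time wells. Could enzyme-free wells do the correcting? Only if they oxidize equally, and I don't know what drives the oxidation. Reading it in each reaction well avoids that question.

My sum does assume similar response per mole. If it wanders as oxidation climbs and I see no fragments, an oxidized standard for calibration is my first thing to try. If it sinks while fragments build, I have cleavage.

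I'll book full MS1 acquisition over m/z 300–1200 for the whole plate.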